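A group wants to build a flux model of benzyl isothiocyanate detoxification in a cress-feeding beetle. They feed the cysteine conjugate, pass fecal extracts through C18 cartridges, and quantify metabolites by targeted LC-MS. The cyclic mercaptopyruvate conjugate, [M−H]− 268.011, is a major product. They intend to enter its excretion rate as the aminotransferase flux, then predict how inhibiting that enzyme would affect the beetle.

**1. What would a model built directly on these numbers get wrong?**

It could misstate the flux and assign it to the wrong enzyme. The measured hydroxy compound can arise spontaneously during cleanup from a 4-amino analogue. That precursor retains the cysteine nitrogen, which transamination would have removed.

**2. How should the group establish what the beetles excrete?**

They should analyze fresh, unpurified extract alongside controls from a precursor-free diet. The amino form is expected 0.984 Da lower, at 267.027, and earlier on reversed phase. They should repeat the analysis after every purification step and reinject the collected amino fraction over time. A falling amino peak with a rising hydroxy peak shows conversion.

To collect that fraction, they freeze-dry feces, extract with pure water, wash with dichloromethane to remove any co-eluting nitrile, go straight to preparative HPLC, and freeze-dry again. Some conversion should still be expected.

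**3. How should they decide which reaction belongs in the model?**

They should feed conjugate prepared from [¹³C₃,¹⁵N]cysteine, since carbon labels cannot follow nitrogen. An amino form that keeps the nitrogen gains four daltons, while the hydroxy form gains three. Both reach nominal 271 and must be distinguished by retention time. The amino form may also co-elute with the cysteine conjugate, whose nominal mass matches its ³⁴S isotopologue at 269 unlabeled and 273 labeled.

Retention of ¹⁵N favors oxidation to an imine followed by ring closure, perhaps through an L-amino acid oxidase. They should then test tissue extracts for oxygen and keto acid dependence, following both products over time. Aminotransferases take priority if turnover needs a keto acid and neither fresh samples nor short incubations contain the amino form.

If the precursor is confirmed, the model needs a proposed oxidation followed by a spontaneous step that may occur during workup, and hydroxy amounts must be flagged as possibly including converted precursor. The conversion rate is unknown, parallel transamination remains possible, and the precedent covers only sulforaphane in one beetle species.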